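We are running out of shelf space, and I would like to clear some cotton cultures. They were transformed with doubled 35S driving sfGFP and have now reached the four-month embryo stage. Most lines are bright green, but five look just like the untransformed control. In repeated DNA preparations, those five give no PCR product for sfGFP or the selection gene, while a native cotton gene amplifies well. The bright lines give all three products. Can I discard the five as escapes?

Discard the five lines and continue with the bright ones. Dim cotton embryos can mislead when they carry a variant such as G3GFP, which is bright in callus but fades with differentiation even though doubled 35S can remain active. That is why each variant needs checking in embryos. Your sfGFP is plainly visible at this stage, and the dark lines lack both transgenes in properly controlled PCR, so they have no reporter to fade. Record them as selection escapes and keep your present construct and screening routine.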